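When does an unchanged response mean that nothing has changed?

Prostate cancer cells on an androgen receptor blocker gather RNA and protein into granules under stress. Depleting the receptor slows this, but only mild stress reveals the lag. Severe stress probably overrides the receptor's contribution.

Cells primed with interferon load defence proteins onto parasite vacuoles. A kinase that opposes loading can seem ineffective at routine interferon doses, possibly because there is too much target for it, yet its effect emerges near threshold. In each case, pushing hard erases a real difference.

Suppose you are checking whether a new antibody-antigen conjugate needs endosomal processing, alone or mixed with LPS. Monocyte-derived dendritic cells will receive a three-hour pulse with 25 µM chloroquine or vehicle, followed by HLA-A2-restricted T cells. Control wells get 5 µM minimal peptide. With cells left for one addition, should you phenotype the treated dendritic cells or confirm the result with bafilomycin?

This design also judges fitness under heavy stimulation, where output has stopped tracking capacity. The peptide corresponds to severe stress or plentiful interferon, and probably saturates the T cells. What it can hide is MHC-I loss: on limited evidence, this chloroquine exposure lowers surface HLA-A2 while peptide responses hold. You could therefore exaggerate the need for acidification, and bafilomycin would require the same checks. Choose phenotyping. Unlike the granule experiment, this one isn't settled by a gentler stimulus alone.

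1. Stain HLA-A2 after each inhibitor, matching dose, duration and activation state. Divide background-subtracted fluorescence by the donor's vehicle value.
2. Compare drug and vehicle at a peptide dose that matches the conjugate's response.
3. If HLA-A2 drops, report drug sensitivity without attributing it to processing.
4. Probe the route with 0.25 µM epoxomicin, 10 µM MG132 and 5 µM cathepsin S inhibitor.
5. Assign routes separately with and without 100 ng/ml LPS added alongside antigen, since TLR4 stimulation can make presentation proteasome-dependent.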